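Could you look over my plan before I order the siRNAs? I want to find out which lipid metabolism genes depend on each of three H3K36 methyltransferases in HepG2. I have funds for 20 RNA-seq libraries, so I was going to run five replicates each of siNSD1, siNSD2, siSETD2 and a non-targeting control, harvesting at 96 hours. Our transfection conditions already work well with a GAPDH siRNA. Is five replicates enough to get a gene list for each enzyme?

Five is reasonable, but the NSD1 arm will probably yield only noise and off-target changes. HepG2 has almost no NSD1 mRNA, about 1% of the modestly expressed TBP or less. Knockout phenotypes have been published in this line, but the discrepancy is unresolved, so check your cells before ordering.

Look up all three enzymes in two independent control HepG2 datasets. Divide each value by the protein-coding total and multiply by 1,000,000. Compare with TBP, and distrust anything below roughly 1 part per million.

Then run RT-qPCR and westerns on your stock beside a line that expresses the targets. Include a reaction without reverse transcriptase, and read the raw Ct values.

If only NSD2 and SETD2 are detectable, use five libraries each for control, both single knockdowns and the double, holding total siRNA constant. Keep NSD1 if you find a correctly sized band that disappears on knockdown.

Before sequencing, confirm depletion and blot H3K36me2 and H3K36me3 against total H3. Validate your main lipid genes with independent siRNAs.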